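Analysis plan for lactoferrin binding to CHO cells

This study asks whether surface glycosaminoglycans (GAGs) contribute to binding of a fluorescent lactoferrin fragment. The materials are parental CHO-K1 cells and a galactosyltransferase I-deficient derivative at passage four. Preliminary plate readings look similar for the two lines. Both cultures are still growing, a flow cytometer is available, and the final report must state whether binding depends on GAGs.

Rationale. No binding comparison will be interpreted without a matching single-cell measurement of heparan sulfate (HS). Early-passage mutant stocks can harbour HS-producing cells that predominate within weeks. The frequency and cause are not established. For a fraction f that binds like the parent, observed mean difference = (1 − f) × true difference. A half-positive culture thus halves the effect, and neither plate readings nor replication will expose the loss.

Step 1. At the binding passage, both lines will recover from trypsin in medium for about an hour and be stained with 10E4 and a viability dye. We will inspect live-cell histograms against secondary-only controls and estimate f. A uniformly negative mutant and positive parent may serve as the test pair without cloning.

Step 2. A mixed mutant will be diluted to 0.5–1 cell per well. We will confirm single colonies microscopically, stain about twenty, and retain a negative clone and a positive sibling as the test pair.

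Step 3. Stocks will be frozen early, and HS staining will accompany every experiment.

Step 4. Binding will be performed on ice and quantified from flow cytometry medians:

GAG-dependent binding = (positive cells with ligand − positive cells unstained) − (negative cells with ligand − negative cells unstained).

Step 5. Heparin will be added together with the fragment at 0.03–3 µg per 100,000 cells, with unsulfated hyaluronan in parallel. Inhibition by heparin alone will support recognition of sulfated GAGs. Lack of inhibition will not rule it out, because weaker binders may not be measurably competed.

Reporting. Equal binding will support HS independence under these conditions only if both phenotypes were confirmed at the time and assay background was excluded. Otherwise it will be recorded as inconclusive, as the preliminary readings are. Residual binding will be termed HS-independent, since the stain does not assess other GAGs, sialylated glycans or sulfated lipids.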